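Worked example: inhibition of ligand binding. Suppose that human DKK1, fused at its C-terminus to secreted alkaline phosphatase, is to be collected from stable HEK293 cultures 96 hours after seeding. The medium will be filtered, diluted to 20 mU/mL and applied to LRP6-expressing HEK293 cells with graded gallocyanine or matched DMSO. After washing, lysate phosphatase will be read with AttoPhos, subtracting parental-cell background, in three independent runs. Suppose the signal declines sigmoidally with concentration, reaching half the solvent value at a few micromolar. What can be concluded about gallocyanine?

The readout is phosphatase activity retained after washing, so a wrong conclusion would most likely come from something that lowers that activity without displacing DKK1. Matched DMSO and parental cells would not reveal it.

Gallocyanine is a coloured dye and could absorb AttoPhos fluorescence or inhibit the enzyme. However, free compound is washed away before lysis. Even if a few micromolar remained, a rough extinction coefficient of a few tens of thousands per molar per centimetre over a few millimetres gives an absorbance of only several hundredths, far short of the roughly 0.3 needed to halve the signal. Enzyme inhibition would have to be very potent or survive washing. Neither explanation is likely, and adding a fixed amount of fusion protein to lysates of treated, washed cells would check for carryover effects.

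Loss of cells during washing could also give a sigmoidal decline. It would require about half the monolayer to disappear during a binding incubation at a few micromolar, which is unlikely and would be easy to see.

The bulky tag lies next to DKK1's C-terminal receptor-binding domain and might obstruct it. Yet a fusion unable to bind would give no LRP6-dependent signal above parental background, leaving nothing to inhibit. The supposed curve therefore rules out serious obstruction. A modest change in affinity could shift the midpoint without altering the interpretation.

The supported conclusion is that gallocyanine inhibits binding of the DKK1 fusion to cell-surface LRP6, with an apparent IC50 of a few micromolar under these conditions. That value is not a dissociation constant. The experiment does not establish which protein the compound binds, whether it competes directly or reduces available receptor, or whether it restores Wnt signalling.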